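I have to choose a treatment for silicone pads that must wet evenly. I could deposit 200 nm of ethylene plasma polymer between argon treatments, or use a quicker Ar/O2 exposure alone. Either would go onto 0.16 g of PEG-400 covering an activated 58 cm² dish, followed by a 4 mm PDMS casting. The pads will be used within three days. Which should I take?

Both routes put weight on a film formed over liquid, which could make the choice of gas irrelevant. When the liquid is too deep for the film's creases to touch bottom, it probably tears and sinks. With PEG beyond about 50 μm, the casting comes away hydrophobic.

Our 0.16 g, at 1.123 g/cm³ over 58 cm², works out at 25 μm. That is in the middle of the 20–30 μm range where transfer works, so the dishes need no alteration and I can choose on surface quality.

Ar/O2 alone leaves patches, while the ethylene polymer gives a more uniform face that stays strongly wetting for at least a week. I'll take the ethylene route at the full 200 nm, then cast, peel and rinse as usual.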